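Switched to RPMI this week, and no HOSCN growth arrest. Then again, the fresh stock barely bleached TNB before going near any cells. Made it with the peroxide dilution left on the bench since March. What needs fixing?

Your HOSCN stock needs remaking, and the old peroxide is the likeliest culprit. Dilute H2O2 decays on the bench, and weak TNB bleaching means the problem arose before the RPMI was involved.

1. Replace the peroxide. Dilute it fresh from refrigerated 30% stock and check it at 240 nm in a UV-transparent cuvette. With an extinction coefficient of 43.6 per M per cm, 10 mM reads about 0.44. Reading the March dilution alongside should settle the diagnosis in minutes.

2. If fresh peroxide doesn't restore the yield, check the lactoperoxidase. A little enzyme should rapidly colour ABTS or TMB with peroxide present. If it doesn't, use a new aliquot. If it does, remake the thiocyanate and check the buffer pH.

3. If the reading is still low, remake the TNB. Leftover reductant from its preparation can consume HOSCN and mask bleaching.

For the next batch, use about 2 µM lactoperoxidase and 7.5 mM thiocyanate in 10 mM phosphate at pH 6.6. Add peroxide in four or five portions a minute apart, to about 3 to 3.75 mM total, since one large addition can inactivate the enzyme. After 10 to 15 minutes, add catalase, spin through a 10 kDa filter in the cold and keep the filtrate on ice. Expect roughly 1 to 2 mM. Measure TNB loss at 412 nm using 14,150 per M per cm and two TNB per HOSCN, then dose within the hour.

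RPMI could still matter once the stock is good. Despite its low thiol content, S. aureus can grow in it through doses that stall it in LB. Run your old medium alongside with the same stock and untreated controls. If only RPMI fails, switch back, or follow HOSCN in cell-free RPMI for 30 minutes against a medium blank. Rapid loss means you should drop any serum or added thiols or pulse in buffer, while stable HOSCN means you should retitrate, probably to at least twice the LB dose.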